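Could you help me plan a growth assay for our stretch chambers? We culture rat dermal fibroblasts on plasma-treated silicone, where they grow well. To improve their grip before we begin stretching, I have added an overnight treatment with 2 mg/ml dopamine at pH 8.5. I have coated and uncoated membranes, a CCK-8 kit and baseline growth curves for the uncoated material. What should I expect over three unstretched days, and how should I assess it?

CCK-8 color comes from the summed metabolism of all the cells present, so early readings mostly track how many attached and later ones track how often they divided. Your silicone already supports growth. Expect polydopamine to give a higher signal for about 12 hours, then a lower one than uncoated membranes over 24–72 hours. Cells touching the film keep multiplying, but more slowly, with similar activity each. Taking firm attachment as evidence of good growth would miss this.

Other groups have had mixed outcomes, and the close study of division rests on human marrow stem cells, so treat your first run as a check.

1. Compare plasma-treated silicone with and without polydopamine. If you try grafting collagen, which can raise the signal, make it a third group. Serum will not do the same job.
2. Add weaker and shorter dopamine treatments, which may leave growth unaffected.
3. Seed sparsely, at no more than about 12,000 cells per square centimeter, so that crowding does not hide the difference.
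4. Measure at 6, 24, 48 and 72 hours, dividing each coated value by its simultaneous control. Watch for the ratio to fall through one. This is the most informative comparison.
5. Obtain cell numbers from DNA, then compute blank-corrected signal divided by number. If that holds steady while the total lags, you have fewer cells. The lag alone is no proof of cytotoxicity.
6. Label with EdU to confirm slower division. In the exponential phase, doubling time is elapsed time × ln 2 / ln(final count / initial count).
7. Test grip separately by spinning mounted samples inverted at 900 g for 10–15 minutes and counting the fraction retained.
8. Incubate fresh reagent and its colored product with cell-free coated membranes, and cross-check with an ATP assay. Also give cells free particles. Expect no effect from those, which leaves the contact effect entirely possible.

Choose the treatment that holds cells adequately at an acceptable cost in growth.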